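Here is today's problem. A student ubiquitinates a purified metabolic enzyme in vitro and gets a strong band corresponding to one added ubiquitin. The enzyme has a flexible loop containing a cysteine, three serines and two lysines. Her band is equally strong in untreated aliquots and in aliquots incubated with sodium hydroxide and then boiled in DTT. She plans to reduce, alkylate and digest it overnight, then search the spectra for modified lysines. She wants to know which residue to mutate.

When would we need to change a plan like this? We would change it if ubiquitin might be attached through a cysteine thioester or a serine or threonine oxyester. Those bonds can survive ordinary processing well enough for identification when material is abundant, so we would search those residues. We would also leave out thiols, check survival with a charged E2 and its serine mutant, and spare scarce samples from heat and long alkaline digestion.

But look at what her band has already been through. DTT cleaves thioesters, sodium hydroxide cleaves oxyesters, and the band is undiminished. Her conjugate behaves as an amide, most probably an isopeptide bond to lysine. Ester standards and acidic digestion would buy her nothing, and she should go ahead.

So she boils the sample in reducing buffer, using material that has not seen hydroxide, and runs it beside a reaction lacking ATP. She cuts out the conjugate and takes the unmodified enzyme from the control lane. She destains, reduces with DTT and alkylates with chloroacetamide. That is the customary choice in ubiquitin mapping, because iodoacetamide more readily makes a double adduct that passes for diglycine. She digests overnight with trypsin in 50 mM ammonium bicarbonate, extracts the peptides with acidified acetonitrile and runs normal LC-MS/MS.

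In the search, she sets 114.0429 Da as a variable addition on lysine. She allows missed cleavages, since trypsin generally does not cut after a modified lysine, and keeps triply and quadruply charged ions. She then checks that the precursor mass fits, that the fragments tell the two loop lysines apart if the site lies there, and that the control lacks the peptide.

Finally, she changes the identified lysine to arginine and repeats the reaction, remembering that ubiquitin may move to a neighbour. If no lysine turns up, she checks peptide coverage and the amino terminus, which also forms an amide.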